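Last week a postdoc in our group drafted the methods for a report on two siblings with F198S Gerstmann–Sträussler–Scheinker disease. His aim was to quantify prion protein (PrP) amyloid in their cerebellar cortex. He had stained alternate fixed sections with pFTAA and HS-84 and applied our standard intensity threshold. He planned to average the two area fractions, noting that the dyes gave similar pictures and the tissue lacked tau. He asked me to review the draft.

My main concern was that the two dyes can share a blind spot. Both are oligothiophenes, and in F198S cerebellum both can leave thioflavin S-positive cores nonfluorescent while staining a collar around them. That collar is probably amyloid-β (Aβ), so neither their agreement nor the lack of tau identifies the signal as PrP. His masks might contain almost no core. No correction factor would rescue them, since the error can go either way with the amount of Aβ.

I asked him to return to the blocks and do the following.

First, he should stain a consecutive series with thioflavin S, each oligothiophene, an Aβ antibody and an antibody to the middle of PrP, because terminal antibodies miss cores. The dye slides must skip formic acid retrieval. Tissue known to take up both dyes, such as A117V neocortex, belongs in the same run, although it shows only that the staining worked.

Second, he should locate the thioflavin-positive, PrP-positive cores with the oligothiophene images hidden, and afterwards record core and collar fluorescence separately. Each sibling needs an Aβ assessment that extends beyond the core, followed by double labelling of any bright collars.

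Third, he should retain an oligothiophene only if it shows those same cores. Otherwise he should segment thioflavin S, checking against both immunostains to remove Aβ collars, which thioflavin S can fuse with the centre.

Finally, he should report 100 × confirmed core area / sampled tissue area. Total PrP immunoreactivity belongs in its own column, because it includes diffuse material that is not amyloid.

I added that the warning rests on little material, and that the Aβ assignment comes from corresponding staining patterns. Collars may be missing from some plaques or from either sibling. His own series will show what applies, but oligothiophene darkness alone cannot establish that a deposit is nonamyloid.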